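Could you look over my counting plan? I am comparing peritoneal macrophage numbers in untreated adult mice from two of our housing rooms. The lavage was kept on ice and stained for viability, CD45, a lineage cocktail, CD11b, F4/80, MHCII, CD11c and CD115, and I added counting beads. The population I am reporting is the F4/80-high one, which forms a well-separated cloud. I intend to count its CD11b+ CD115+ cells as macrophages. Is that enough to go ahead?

Gate the F4/80-high CD11b+ CD115+ cells among live CD45+ lineage-negative singlets and count them as macrophages, just as you planned. CD115 becomes misleading in the F4/80-low MHCII+ compartment, where cells bearing both CD115 and CD11c include apparent dendritic cells and need intracellular RELMα to divide them. Your population is F4/80-high and well separated, so that mixture lies outside your gate, and you need no extra stain. Convert events to cells per lavage with your beads, apply the same gates to both rooms, and compare the counts.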